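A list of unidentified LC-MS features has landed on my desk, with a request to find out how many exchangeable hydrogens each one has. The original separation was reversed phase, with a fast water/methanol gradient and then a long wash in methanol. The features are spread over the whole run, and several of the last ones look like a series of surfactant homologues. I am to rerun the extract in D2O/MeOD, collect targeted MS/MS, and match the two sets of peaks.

My first task is to split the list at the gradient's end. Peaks before that point should barely move, so about ±0.4 min is a reasonable start.

Copying the times of the late homologues could leave me with empty spectra. Surfactants with a polar head and a long apolar tail can come out of the methanol hold up to about 10 min sooner in deuterated eluents, bunched into sharper peaks. I will therefore open every late window about two minutes before the gradient finishes and close it after the normal retention time, since some compounds will not move. My matching windows will be equally wide, and I will look first in the three minutes after the gradient.

The inclusion list needs shifts of (n+1) × 1.00628 for [M+D]⁺ and (n−1) × 1.00628 for [M−D]⁻, where n counts hydrogens on O, N or S. Accurate mass, fragments and consistent movement of homologues will confirm the pairs.

This behaviour is documented on only one column type, so I will run late surfactant standards in both eluents before narrowing anything.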